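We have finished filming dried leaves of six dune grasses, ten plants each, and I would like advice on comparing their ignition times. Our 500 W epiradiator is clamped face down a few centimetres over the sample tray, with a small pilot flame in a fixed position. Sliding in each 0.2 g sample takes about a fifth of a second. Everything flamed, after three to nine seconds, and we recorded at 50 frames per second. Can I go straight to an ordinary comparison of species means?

Yes, you can. Grass ignition times become uninformative when heating is so intense that leaves light as they are loaded, as can happen when they lie on the disc itself. Your leaves were separated from the heater, and even the shortest wait covers 150 frames, about fifteen times the loading time. There is no reason to alter the rig or repeat the burns.

Count the frames between the tray arriving in position and the first flame on the sample, then divide by 50. Use one value per plant, averaging any repeat burns. Plot those values by species and fit a one-way analysis of variance. Inspect the residuals, and take logarithms if the spread grows with the mean. Report species means with confidence intervals, adding Tukey comparisons if particular pairs matter, because an overall difference does not put all six in order.

Describe the heater distance and pilot flame in your methods, since other people's times are comparable only under matching position, temperature and ignition source. Your conclusions will apply to dried leaves, and living tussocks may behave differently.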